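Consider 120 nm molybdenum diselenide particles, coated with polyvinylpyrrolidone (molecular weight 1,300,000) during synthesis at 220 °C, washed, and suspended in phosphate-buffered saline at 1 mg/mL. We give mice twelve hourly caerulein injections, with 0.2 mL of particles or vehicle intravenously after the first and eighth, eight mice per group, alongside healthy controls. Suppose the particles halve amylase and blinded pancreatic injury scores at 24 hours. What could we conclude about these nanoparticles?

My first thought is that a treatment-versus-vehicle comparison was built for soluble drugs. It assumes that the dose stays evenly dispersed and that the material does not interfere with the readout, so I need to check both for these particles.

Could the saline make them clump? It screens charge over distances beyond about a nanometre, which would threaten bare molybdenum diselenide. But these particles carry a very long, neutral, hydrated polymer that keeps them apart sterically, and physiological salt does little to that barrier. Heating to 220 °C may shorten some chains, but much shorter polyvinylpyrrolidone still stabilises colloids. The coating would have to be largely lost for serious aggregation, which seems unlikely after ordinary washing.

Could the particles fake the improvement? They are dark and might disturb a colorimetric amylase assay or adsorb some enzyme. However, the last dose comes about seventeen hours before sampling, much of it should have been cleared by liver and spleen, and the serum is diluted for assay. Nor would assay interference halve a blinded histological score. I also see little reason to think that they simply mop up the caerulein, which is given repeatedly, with the first dose preceding any particles.

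I would conclude that this coated preparation, at two doses of roughly 8 mg/kg for a 25 g mouse, substantially reduces caerulein-induced pancreatic injury at 24 hours when started during induction. That is a real protective effect, although its mechanism and its value in established pancreatitis remain separate questions.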